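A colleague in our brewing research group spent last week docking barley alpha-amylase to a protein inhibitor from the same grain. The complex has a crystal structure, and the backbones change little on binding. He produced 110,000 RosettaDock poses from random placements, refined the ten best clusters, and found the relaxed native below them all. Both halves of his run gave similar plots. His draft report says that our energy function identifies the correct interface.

Signing this off now could certify a function that actually prefers a wrong interface. Short searches stay near their starts, and refinement captures poses only within about 3–4 Å interface RMSD of a funnel. Deeper basins may never have been visited. Polishing ten clusters cannot exclude them, and both halves could have missed the same ones.

The essential repair is to find competitors by replica exchange before refining.

1. Set up low-resolution, rigid-body replica-exchange Monte Carlo in RosettaScripts, with unbiased moves.
2. From a pilot scan, select three temperatures, the coldest mostly bound and the hottest mostly unbound. Seek overlapping energy distributions and about 25% swap acceptance.
3. Penalise centre separation harmonically beyond R1 + R2 + 8 Å, where each R is a partner's largest centre-to-surface distance.
4. Launch four independent, randomly started simulations of five million steps, attempting swaps and saving every 1,000. Cap the contact reward at −10 Rosetta units in two, since uncapped scoring overfavours large interfaces while capping erases local differences.
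5. Remove the hottest level and low-resolution interchain scores above +10. Refine all the rest, because coarse rankings are unreliable.
6. Superimpose the same monomers on the crystal complex and run 1,000 identical refinements as the reference.
7. Plot interface energy, meaning complex minus separated partners, against interface RMSD for both sets. Count decoys below both the reference's median energy and its 75th-percentile RMSD to measure native recovery.

He should confirm that replicas bind and unbind repeatedly and that the simulations fill the same regions. Isolated low points suggest undersampling.

His report can claim a pass only if the search converges with the native clearly lowest. A clearly deeper non-native basin from any search is a failure, and other outcomes are inconclusive. Even a pass is provisional, because the coarse score may steer sampling away from all-atom minima.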